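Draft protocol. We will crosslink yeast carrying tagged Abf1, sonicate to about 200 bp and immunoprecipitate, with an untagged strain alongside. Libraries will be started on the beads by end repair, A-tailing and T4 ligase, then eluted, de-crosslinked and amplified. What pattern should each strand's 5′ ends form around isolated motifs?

Comments. Sticky beads are the obvious concern, but the untagged strain will reveal that background.

More relevant is that you infer a position from fragment ends while treating the fragments after capture. Ends bracket an anchor only if the sequenced piece contains it, so fresh cuts can spoil the inference. On-bead Tn5 tagmentation puts both strands' ends on both sides of a site, probably because severed pieces stay attached through washing.

That requires something to cut the captured DNA internally, and none of your enzymes does. Your adapters join the sonicated ends, so expect a broad forward lobe on the left and a reverse lobe on the right, up to roughly one insert length apart. Proceed as drafted:

1. Ligate, amplify and sequence paired-end.
2. Measure the lobe separation, d.
3. Shift forward ends right and reverse ends left by d/2, smooth, and take the summit.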